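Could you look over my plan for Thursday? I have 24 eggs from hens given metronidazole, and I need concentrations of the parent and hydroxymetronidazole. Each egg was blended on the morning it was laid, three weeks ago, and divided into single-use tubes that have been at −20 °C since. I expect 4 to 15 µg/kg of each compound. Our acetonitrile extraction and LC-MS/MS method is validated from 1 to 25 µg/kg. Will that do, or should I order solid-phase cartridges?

Your tubes went to −20 °C on the day of lay and have been there only three weeks. Both compounds are stable in egg for a month at that temperature, so your usual extraction will do.

The cartridges would become relevant if the eggs had spent those weeks in a refrigerator. A month at 4 °C can remove over half the metronidazole and roughly three quarters of the metabolite, which would bring your weakest samples close to the quantification limit. Internal standards added during extraction would not compensate. Your samples have had no such wait, and your lowest expected concentration is four times the limit.

Here is how I would run Thursday's batch.

1. Thaw one tube per egg just before you need it, and mix it thoroughly. Leave the spares frozen so that any repeat starts from an untouched portion.

2. Weigh the test portions, add the deuterated internal standards, and follow your validated acetonitrile procedure as written.

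3. Prepare fresh calibrators in blank egg. Levels of 1, 2, 5, 10, 20 and 25 µg/kg bracket your expected values and stay inside the validated range.

4. Include a reagent blank, a blank egg and your normal low and high spiked controls to check contamination and recovery.

5. Apply your usual retention time, ion ratio and control criteria to each compound. If a sample exceeds the top calibrator, repeat it using your validated dilution procedure.

6. Report the concentrations as measured, with a note that the homogenates were held for three weeks at −20 °C and thawed once.

You can take these results as representing the eggs when they were laid. If you later want to use the spare tubes beyond a month, check stability over that longer period. For this batch, there is nothing extra to order.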